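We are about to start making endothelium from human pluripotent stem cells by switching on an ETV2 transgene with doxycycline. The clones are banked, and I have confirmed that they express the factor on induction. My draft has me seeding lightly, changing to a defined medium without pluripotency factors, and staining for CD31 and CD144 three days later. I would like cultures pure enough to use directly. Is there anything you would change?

I would specify the medium first, because removing pluripotency factors does not guarantee conversion. Use unsupplemented DMEM/F12, where you can expect upward of 90% double-positive cells. A richer choice such as LaSR can leave most cells unconverted. Insulin by itself reduces purity, so keep Advanced DMEM/F12, Essential 6, ITS, N-2 and standard B-27 out of the induction.

Next, seed heavily. The population shrinks in bare medium, so it needs no room to grow. Plate 100,000–300,000 cells/cm² on Matrigel in mTeSR plus ROCK inhibitor, aiming for near confluence overnight. Then give three days of DMEM/F12 containing 1 µg/mL doxycycline.

Make up the losses afterward by moving the cells onto collagen IV in human endothelial serum-free medium, 2% B-27 and 20 ng/mL FGF2. Insulin is fine by then.

This advice rests on very few lines, all clonal and high-copy, and other labs report mixed outcomes. Test each clone at three densities, with your intended medium alongside, and record both purity and yield per input cell.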